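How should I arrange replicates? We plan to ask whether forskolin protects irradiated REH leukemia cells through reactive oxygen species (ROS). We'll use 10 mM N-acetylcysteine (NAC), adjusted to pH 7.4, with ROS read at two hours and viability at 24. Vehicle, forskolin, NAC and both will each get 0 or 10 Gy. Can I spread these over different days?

Best answer: People usually worry that NAC acidifies the medium, but yours is neutralized.

Replication won't help if a blocker has a second action on your readout, because that action gets credited to its advertised target every time. In amyloid assays, an inhibitor of one route to protein clusters also disarms finished clusters, so their origin is misassigned. In your cells, the second action needs a particular partner: NAC with 8-CPT-cAMP causes apoptosis that imitates lost protection. Your agonist is forskolin, which doesn't become lethal with NAC.

So keep your design. Run all eight conditions together, and repeat the whole set on at least three days. Within each day, calculate killing as 1 − (irradiated viability / matched unirradiated viability), then compare forskolin's protection with and without NAC.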